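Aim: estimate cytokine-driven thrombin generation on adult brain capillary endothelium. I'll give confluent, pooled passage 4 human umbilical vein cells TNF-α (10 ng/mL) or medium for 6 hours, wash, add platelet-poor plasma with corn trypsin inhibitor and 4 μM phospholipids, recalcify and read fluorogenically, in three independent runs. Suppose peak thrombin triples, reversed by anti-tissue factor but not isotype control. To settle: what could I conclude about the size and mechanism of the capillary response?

Your controls make a good case for what happens in the dish. Corn trypsin inhibitor suppresses contact activation, and reversal by anti-tissue factor but not isotype ties the increase to tissue factor activity, which six hours of TNF-α is well suited to induce.

The main question is whether umbilical vein cells can stand in for brain capillaries. For a general demonstration that endothelium can respond to TNF-α, the source would matter little, but you want a magnitude in a particular, highly specialised bed. Peak thrombin reflects induced tissue factor set against tissue factor pathway inhibitor and the thrombomodulin–protein C system, and these vary between beds. Brain microvessels, for example, have relatively little thrombomodulin, and their phenotype depends on pericytes, astrocytes and flow. Static cultured cells also induce tissue factor much more readily than endothelium appears to in vivo. A modest shift in either the baseline or the stimulated peak could turn threefold into 1.5-fold or sixfold, and differences that large are entirely plausible. Pooling donors doesn't remove them.

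The assay also shapes the ratio. Thrombin rises nonlinearly with tissue factor, and the unstimulated peak depends on trace triggers. Your added phospholipid supplies a surface that cells would otherwise have to provide, while a well has roughly a hundred times less endothelial area per plasma volume than a capillary, or less still, which underrepresents surface anticoagulant activity.

You could conclude that TNF-α triples peak thrombin on cultured umbilical vein cells under these conditions, through tissue factor. You couldn't assign a size to the brain capillary response, even as a bound, and endothelial tissue factor would remain only a candidate mechanism there, since barrier leakage could instead expose abundant perivascular tissue factor. Repeat the experiment with low-passage adult human brain microvascular cells alongside, ideally under flow, keeping the antibody controls and checking for contaminating pericytes, which carry their own tissue factor.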